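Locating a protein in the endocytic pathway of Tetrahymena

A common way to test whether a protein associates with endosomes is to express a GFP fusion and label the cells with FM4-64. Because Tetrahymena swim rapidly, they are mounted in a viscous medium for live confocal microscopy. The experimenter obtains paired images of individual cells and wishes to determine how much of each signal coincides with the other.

Select cells by their dye pattern, because a healthy appearance in transmitted light is insufficient. Immobilized cells may form apparent multivesicular phagosomes whose accumulated FM4-64 can distort overlap. Their frequency rises with mounting time, most notably in polyethylene oxide.

Work from newly prepared slides. Without viewing GFP, examine each cell at all depths for large, dye-positive bodies containing smaller vesicles. Record and measure only cells in which these are scarce or absent. Descriptions of this artifact remain qualitative, so check your own results by plotting overlap against time on the slide.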